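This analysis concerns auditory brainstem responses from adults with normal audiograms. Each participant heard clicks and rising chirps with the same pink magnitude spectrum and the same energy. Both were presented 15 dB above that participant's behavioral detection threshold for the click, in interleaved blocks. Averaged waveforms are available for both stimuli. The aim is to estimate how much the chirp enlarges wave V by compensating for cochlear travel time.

Each waveform sums activity from cochlear regions that respond after different delays, which a chirp offsets. With intense stimuli, low frequencies also reach the base, and a chirp can reduce basal responses, especially with pink spectra, probably by staggering their inputs. Our stimuli are only 15 dB above threshold, where such spread is negligible. We will therefore compare the unmasked waveforms directly, calculate 100 × (chirp − click)/click for wave V, and bootstrap over participants. We will interpret any gain as improved synchrony at this level.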